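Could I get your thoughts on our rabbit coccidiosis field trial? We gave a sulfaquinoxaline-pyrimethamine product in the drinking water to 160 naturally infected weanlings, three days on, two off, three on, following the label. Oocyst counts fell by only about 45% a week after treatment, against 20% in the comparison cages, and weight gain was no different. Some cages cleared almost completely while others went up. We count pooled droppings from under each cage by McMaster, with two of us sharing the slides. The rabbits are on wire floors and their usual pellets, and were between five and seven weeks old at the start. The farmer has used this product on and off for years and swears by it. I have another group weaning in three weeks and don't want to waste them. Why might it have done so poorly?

My best bet is resistance after years of use, since your reduction is only about 30% once corrected for the comparison cages. The patchy response leaves three other possibilities:

- Some cages may have been underdosed, because sick rabbits drink less and medication can put them off. Measure intake per cage, calculate mg/kg, mix fresh daily and remove other water and greens.
- Shedding may have rebounded, as a week is long enough for some Eimeria species to cycle. Add a count at the end of treatment and brush droppings off the wire daily.
- Counts may be noisy, since shedding changes with age and one rabbit can dominate a pool. Mix full 24-hour collections on two consecutive days, and both read some of the same samples blind.

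For the next group, randomise cages by age and baseline count to no treatment, the current product or toltrazuril, ideally with eight or more cages each. Have your vet set the dose, withdrawal period and rescue criteria. Weigh and count weekly for three weeks, and identify the species, since mildly pathogenic ones may not affect growth.

If toltrazuril works and the old product fails despite adequate intake, resistance is likely and I'd switch. If you dose from concentrated stock through a pump, assay both drugs at the drinkers before reporting resistance, since poorly soluble pyrimethamine might drop out on the way. If both treatments work and counts then rebound, tackle hygiene. Meanwhile, check the pellet label for a coccidiostat, which could mask a growth difference.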